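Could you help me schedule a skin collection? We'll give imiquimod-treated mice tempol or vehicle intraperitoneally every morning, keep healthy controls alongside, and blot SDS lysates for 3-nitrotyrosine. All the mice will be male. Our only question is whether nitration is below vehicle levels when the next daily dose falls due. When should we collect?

Many would worry that you couldn't tell disease-related signal from background, but your healthy controls cover that.

I paused instead over judging a short-acting drug from one sample. Effects can wear off before collection, which misleads whenever a late reading is taken to describe earlier hours. Tempol lowers skin 3-nitrotyrosine within 30 minutes, yet the signal rebounds by 24 hours, so confirming that it acts requires the early sample.

You, however, are asking about the end of the dosing interval. Any rebound belongs in your answer, and an earlier dip cannot change it. Collect at the usual 24 hours after the last injection, with vehicle mice on the same schedule. Snap-freeze the skin, load about 50 µg, and quantify whole lanes against GAPDH. Expect little or no difference, and report it as the pre-dose level.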